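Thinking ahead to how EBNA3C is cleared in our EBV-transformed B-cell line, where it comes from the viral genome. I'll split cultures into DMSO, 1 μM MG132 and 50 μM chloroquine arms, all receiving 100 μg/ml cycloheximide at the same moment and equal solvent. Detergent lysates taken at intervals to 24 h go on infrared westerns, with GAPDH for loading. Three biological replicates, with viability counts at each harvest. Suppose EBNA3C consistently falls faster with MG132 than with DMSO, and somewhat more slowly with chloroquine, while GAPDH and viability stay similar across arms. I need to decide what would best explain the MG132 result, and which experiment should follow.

If the proteasome were the main route of clearance, I'd expect MG132 to preserve EBNA3C, so faster loss needs another explanation. Could MG132 be turning down transcription of the viral gene? It might, but cycloheximide at 100 μg/ml blocks nearly all translation in every arm. For mRNA levels to matter, residual synthesis would have to replenish a substantial share of the protein in the DMSO arm, which is unlikely at that dose. I'm therefore looking at the fate of protein that already existed.

Next I wonder whether the protein is destroyed or just missing from the lysate. Proteasome inhibition can drive ubiquitinated proteins into detergent-insoluble material, and soluble GAPDH wouldn't reveal that. Cycloheximide tends to limit such aggregation by cutting off newly made proteins, so this isn't my first choice, but checking the pellet is easy. Cleavage in dying cells is another possibility, though similar viability and GAPDH argue against enough extra death to explain a consistent difference.

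That leaves a non-proteasomal route that becomes more active when the proteasome is blocked. Proteasome stress is known to stimulate autophagy, and the slower decline with chloroquine suggests that lysosomes already handle some EBNA3C. Chloroquine alone, however, can't tell me what causes the extra loss with MG132.

My best explanation is that proteasome inhibition diverts EBNA3C into autophagic, lysosomal degradation. I'd next repeat the chase with DMSO, MG132, chloroquine and MG132 plus chloroquine, blotting both soluble lysate and SDS-solubilised pellet, with LC3-II and p62 to follow flux. I expect chloroquine to reduce or abolish the accelerated loss, which I'd confirm with bafilomycin A1 or ATG5 or ATG7 knockdown. If the missing EBNA3C instead turns up in the pellet with MG132 alone, I'd attribute that share to sequestration.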